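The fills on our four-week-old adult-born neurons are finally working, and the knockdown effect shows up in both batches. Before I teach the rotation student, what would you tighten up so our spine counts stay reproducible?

With the effect showing in both batches, I'd freeze the protocol as it stands and concentrate on scoring, since a new person's threshold for calling a thin spine is the likeliest source of drift.

Write a one-page guide with annotated images covering what counts as a spine, how to handle filopodia and branched heads, and when to reject a cell for beading or faint distal filling. Fix the sampling too. For granule cells, a reasonable scheme is two or three segments of 30 to 50 micrometers in the middle molecular layer, from four to six cells per mouse, with length measured in three dimensions. Choose segments at low magnification, before spines can influence the choice. Keep total density as the primary measure, because shape classes agree less well between scorers.

Hold cell age to within a day, since spine density is still climbing at four weeks, and keep housing, especially wheel access, constant. Record and standardize fill duration, time to fixation and the small handling details that finally made the fills work. If you fill in acute slices, match time since slicing too, and never pool the counts with those from perfused tissue, since young granule cells can show fewer spines after slicing and filling even when brightly labeled. Save your confocal settings as a preset. Typical values are a 1.4 NA oil objective, pixels of about 70 nanometers and steps of 0.2 to 0.3 micrometers, but keep yours if they resolve thin spines well.

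Have the student score about 20 coded stacks from your existing data, spanning both conditions. Review disagreements spine by spine, then test on a fresh set, aiming for counts within about 10 percent of yours with no consistent offset. Let them learn filling on spare tissue.

For new experiments, process control and knockdown together, have someone else code the files, and never divide the conditions between scorers. Analyze animal means or use a mixed model, including batch either way, and save the spine markers with the raw stacks. Slipping a few previously scored stacks into each batch under new names will catch drift early, including your own.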